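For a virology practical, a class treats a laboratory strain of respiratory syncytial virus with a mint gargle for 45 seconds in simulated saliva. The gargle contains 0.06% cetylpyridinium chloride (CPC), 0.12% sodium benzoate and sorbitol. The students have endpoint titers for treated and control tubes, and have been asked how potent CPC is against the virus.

Most people would first calculate log10(control titer / treated titer) and credit it to CPC.

**1. Why could that mislead, even if the other ingredients kill nothing?**

They can subtract activity. Benzoate can weaken CPC by a couple of logs, and here it is in excess. Using mM = 10,000 × percent (w/v) / molecular weight gives about 8.3 mM benzoate and 1.8 mM CPC.

**2. Which experiment answers the assignment?**

Test pure 0.06% CPC alongside CPC plus benzoate, the gargle and its vehicle, at matching pH, saliva load and time. Stop exposure with spin columns, checking recovery and cytotoxicity. Pure CPC gives the potency, and a loss beyond replicate scatter on adding benzoate shows inhibition. If neither leaves detectable virus, shorten contact. Check that the mixture matches the gargle, since a mismatch implies other interactions or a different CPC level.

**3. What may the class conclude meanwhile?**

Their figure describes the gargle and is probably too low for CPC. They cannot correct it numerically, because the evidence is sparse and comes from another virus.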